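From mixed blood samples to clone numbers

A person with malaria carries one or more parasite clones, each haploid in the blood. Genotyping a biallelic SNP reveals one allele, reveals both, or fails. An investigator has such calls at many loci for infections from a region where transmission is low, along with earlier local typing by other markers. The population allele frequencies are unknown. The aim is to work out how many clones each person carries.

With allele frequency p, m unrelated clones all match with probability p^m + (1 − p)^m. Expected heterozygosity is therefore 1 − p^m − (1 − p)^m, averaged over called loci.

Homozygosity thus seems to exclude large m. But missing calls remove evidence, and THE REAL McCOIL's categorical method must fit p alongside m. Under a generous maxCOI, simulated homozygous samples sometimes receive very high estimates, particularly with many missing or minor-allele calls. The exact cause remains unknown.

Consequently, set maxCOI to the independently supported local maximum, keep M0 within it, and check estimates against the formula while varying both settings.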